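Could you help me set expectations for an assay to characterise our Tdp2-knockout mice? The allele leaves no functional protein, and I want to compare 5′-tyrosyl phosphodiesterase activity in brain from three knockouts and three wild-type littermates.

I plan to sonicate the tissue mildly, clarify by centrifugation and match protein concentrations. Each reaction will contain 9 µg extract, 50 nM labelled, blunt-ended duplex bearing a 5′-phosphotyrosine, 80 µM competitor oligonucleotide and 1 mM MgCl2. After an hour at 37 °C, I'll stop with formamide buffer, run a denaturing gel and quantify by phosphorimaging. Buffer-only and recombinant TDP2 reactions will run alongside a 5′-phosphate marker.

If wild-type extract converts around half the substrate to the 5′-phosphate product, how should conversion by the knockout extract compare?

The detail that stands out is the blunt end. Topoisomerase II leaves its tyrosine attached to a four-base 5′ overhang, so your substrate has the right chemical bond in a slightly different setting. Could a backup enzyme that prefers the natural end be missed?

For that to alter your conclusion, brain would need a second enzyme that efficiently hydrolyses this bond on an overhang while ignoring it on a blunt end. There is no good candidate. TDP2 is the dominant 5′-tyrosyl phosphodiesterase in mammalian extracts and accepts blunt ends, while TDP1 strongly prefers 3′ linkages. The main alternative route uses nucleases such as MRE11, which remove the adduct along with some DNA. That is a different reaction, and its shorter products would not run with your 5′-phosphate marker. The blunt duplex is therefore suitable for your comparison.

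Expect the knockout extracts to give little or no 5′-phosphate product, close to the buffer-only lane, against about 50% conversion in wild type. In all three knockouts, the label should remain mostly in the slower-migrating tyrosyl substrate band. Wild-type extract and recombinant TDP2 should both give the faster band that lines up with the marker. Your 1 mM magnesium supports TDP2 catalysis, and the 1,600-fold molar excess of competitor should limit nonspecific degradation in both genotypes.

Quantify product as a fraction of product plus remaining substrate, subtract the buffer-only value and plot each mouse separately. Half conversion corresponds to about 25 nM product in an hour, which gives you plenty of room to see the loss. If the knockout lanes sit at background, as they should, you can report that deleting Tdp2 removes detectable 5′-tyrosyl phosphodiesterase activity from brain extracts under these conditions.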